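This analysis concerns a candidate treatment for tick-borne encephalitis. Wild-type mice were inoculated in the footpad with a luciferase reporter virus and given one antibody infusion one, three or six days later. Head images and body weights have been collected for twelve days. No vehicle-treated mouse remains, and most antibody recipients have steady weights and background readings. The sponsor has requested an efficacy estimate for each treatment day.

Background head readings arise whenever brain virus is below the camera's detection limit, including when antibody is only temporarily restraining infection elsewhere. Such infection may flare two to three weeks after infusion, and even wild-type mice may die in the third month. Counting survivors now could therefore greatly inflate efficacy.

We will define efficacy as the survival difference from vehicle at four months, reported with an exact confidence interval for each treatment day. Earlier infusion is expected to do better, but exceptions are possible, so days will not be pooled.

Imaging will expand to cover the footpad and spine and will continue to the end. Any new or increasing brain signal will trigger closer welfare checks. Serum sampling will establish antibody half-life, and apparently recovered mice will undergo terminal quantitative RT-PCR.

Late relapse is inconsistent across laboratories and may not occur with this virus. The statistician will check by comparing each group's day 12 and final survival. Until then, the sponsor will be told only that treatment extended life.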